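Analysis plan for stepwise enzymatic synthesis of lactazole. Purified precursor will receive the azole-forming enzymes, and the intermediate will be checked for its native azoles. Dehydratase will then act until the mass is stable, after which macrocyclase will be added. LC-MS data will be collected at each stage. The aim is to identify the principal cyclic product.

Our primary target will be Dha4-lactazole, 18 Da below native. Correct azoles do not protect the remaining serines, so with macrocyclase withheld, we expect all five to dehydrate. We will verify a 90 Da loss before cyclization, against 72 Da for the native pattern.

We will extract doubly charged ions at m/z 692.20, 701.20 and 710.21, then localize differences by MS/MS. The middle, native trace alone would miss most product. The heaviest should dominate only if dehydratase and macrocyclase enter together after azole formation. A control receiving everything initially should give native lactazole.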